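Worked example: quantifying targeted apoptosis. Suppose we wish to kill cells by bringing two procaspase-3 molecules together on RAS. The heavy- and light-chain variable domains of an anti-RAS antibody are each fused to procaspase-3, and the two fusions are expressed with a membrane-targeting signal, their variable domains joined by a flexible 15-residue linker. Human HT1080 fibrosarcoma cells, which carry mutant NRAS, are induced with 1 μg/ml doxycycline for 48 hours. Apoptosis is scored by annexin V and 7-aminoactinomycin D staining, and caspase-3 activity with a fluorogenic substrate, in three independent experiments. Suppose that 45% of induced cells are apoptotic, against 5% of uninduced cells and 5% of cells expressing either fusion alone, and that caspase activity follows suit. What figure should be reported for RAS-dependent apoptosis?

The tempting calculation is 45% minus 5%, giving 40 percentage points. Suppose that figure later proved unrelated to RAS. The uninduced cells exclude background death, and the single fusions exclude toxicity from doxycycline or either half alone. The caspase assay confirms the mode of death. None of these tests whether RAS is what brings the two procaspases together.

The unseen step is pairing of the variable domains. Heavy and light domains have a natural hydrophobic interface, and joining them with a flexible 15-residue linker is the standard way to make a single-chain Fv, which assembles without antigen. The tether holds them at an effective concentration of roughly a millimolar, whereas their dissociation constant is typically around micromolar or tighter. To make assembly depend on RAS, that interface would have to be weakened by orders of magnitude, and no such change is described. Membrane targeting concentrates the proteins further and may encourage pairing between chains.

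Most molecules should therefore hold their procaspases together whether or not RAS is bound. RAS might add some clustering, but antigen-independent activation would reproduce every observation, including the silent single fusions.

No figure for RAS-dependent apoptosis can be reported from these data. The supported result is 40 percentage points of construct-induced apoptosis, or about 42% of otherwise surviving cells, much or all of which is probably RAS-independent. The necessary control is the same linked, membrane-targeted construct, equally expressed, with binding-loop mutations that abolish RAS recognition but preserve pairing. Only killing above that control can be attributed to RAS binding.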